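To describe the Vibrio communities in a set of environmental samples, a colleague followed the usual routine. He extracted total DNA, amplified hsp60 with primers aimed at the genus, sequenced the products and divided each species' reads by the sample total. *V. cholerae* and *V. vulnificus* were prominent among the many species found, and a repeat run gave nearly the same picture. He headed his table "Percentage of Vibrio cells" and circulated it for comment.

The heading claims more than was measured, and the error has a likely direction. *V. cholerae* and *V. vulnificus* are probably less common than the table suggests. Where either holds a fifth to a quarter of the reads, expect an overestimate of twofold or slightly more. The inflation shrinks when efficiently amplified species dominate. Some other vibrios can be underrepresented severalfold, and repeating the run simply repeats the distortion.

Both species have an hsp60 gene on each of their two chromosomes. This is a plausible contributor, but it cannot account for the full spread among species, and primer affinity may play a part. Cutting their counts in half therefore does not calibrate the table.

He should begin with the read assignments. The reference should contain hsp60 sequences taken from genomes and cut to the amplified region, with both copies labeled. Off-target sequences can outnumber the real ones, so he should filter them out, initially at 90% identity to a Vibrio reference to help exclude *Photobacterium*. He can then classify what remains and total both copies for each species.

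The decisive step is to carry even and uneven mixtures of counted cells of his main species through the entire procedure, extraction included. The even mixture gives each species an efficiency, e = read share / cell share. Sample read shares r then become cell shares through p_i = (r_i/e_i) / Σ(r_j/e_j). Species missing from the mixtures need a range of trial efficiencies and a reported interval. The uneven mixtures show whether the correction works and how much error is left. Total Vibrio qPCR will flag samples too sparse to yield many usable reads.

Meanwhile, he should retitle the table "Percentage of Vibrio reads" and mark those two species as probable overestimates. This expectation rests on limited laboratory evidence, and different primers, strains, cycling or community members might change or overturn it.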